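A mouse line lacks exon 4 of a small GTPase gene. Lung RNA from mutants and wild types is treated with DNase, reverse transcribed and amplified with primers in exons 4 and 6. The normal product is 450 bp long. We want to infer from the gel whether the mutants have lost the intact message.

Any cDNA carrying both primer sites can amplify. Retrocopies, which are spliced messages reinserted elsewhere as DNA, can preserve those sites and their spacing. Therefore, band template = parental cDNA + retrocopy cDNA.

Deletion removes only the first term. Both terms require reverse transcriptase and give 450 bp, so neither no-RT controls nor size separates them. Only sequence does.

Hence, search the genome for intronless copies, then digest the products with an enzyme that cuts only the parent, confirming complete digestion on pure parental product. Judge the knockout by loss of the fragments, and sequence clones of whatever remains.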